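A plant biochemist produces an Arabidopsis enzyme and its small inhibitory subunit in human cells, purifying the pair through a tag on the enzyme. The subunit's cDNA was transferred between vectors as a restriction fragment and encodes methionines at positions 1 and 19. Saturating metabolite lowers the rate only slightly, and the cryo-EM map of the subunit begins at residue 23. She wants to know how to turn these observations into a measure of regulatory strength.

Start with translation. A restriction fragment can bring extra upstream bases, which may divert initiation to methionine 19. Suppose a fraction f of purified complexes contains full-length subunit. The enzyme's tag recovers both forms, so f can be small despite excellent purity.

Let intact complexes have specific activity a and maximal fractional inhibition I. Let shortened ones have activity b and no response. Then:

Observed inhibition = I × fa / [fa + (1 − f)b].

Weak inhibition therefore means either small I or mostly shortened protein. The map cannot decide, because absent and mobile residues are both invisible.

The method follows. First, push f toward one by recloning without inherited bases, retaining a Kozak element, the native second residue and an untagged terminus. Second, create f = 0 with a construct starting at residue 19. Sequence both, including their leaders. Third, compare them on a gel resolving 18 × 0.11 ≈ 2 kDa, expecting one band above the control. Finally, titrate both complexes and the enzyme alone.

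The initiation shift is an assumption with limited support, which N-terminal sequencing can help test.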